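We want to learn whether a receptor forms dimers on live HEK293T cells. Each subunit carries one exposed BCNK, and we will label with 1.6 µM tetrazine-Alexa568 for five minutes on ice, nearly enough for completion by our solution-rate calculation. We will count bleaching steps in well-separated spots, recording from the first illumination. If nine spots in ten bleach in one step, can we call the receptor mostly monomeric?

Bleaching before acquisition is the usual objection, but you record from the outset.

I'd question the number imported from another system, because it makes the new system seem more like the old than it is. Adult brain-wave landmarks, for example, misplace electrodes in young rats, whose synaptic currents differ. Your import assumes that a cell surface reacts like a solution, and any unlabeled partner will make a dimer look single.

On cells, a brief burst followed by slow labeling can leave only about 20% of sites filled. With independent labeling at that level, pure dimers would give about nine single-step spots in ten. Reports conflict, so determine your own fraction. Longer or warmer staining helps little, and higher doses can hurt cells. Stain a cytoplasmic eGFP fusion in parallel, convert both signals to molecules using calibrated brightness, and divide eGFP by 0.8. With the measured dye-to-receptor fraction p, pure dimers predict a two-step share of p/(2 − p). Compare your spots with that.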